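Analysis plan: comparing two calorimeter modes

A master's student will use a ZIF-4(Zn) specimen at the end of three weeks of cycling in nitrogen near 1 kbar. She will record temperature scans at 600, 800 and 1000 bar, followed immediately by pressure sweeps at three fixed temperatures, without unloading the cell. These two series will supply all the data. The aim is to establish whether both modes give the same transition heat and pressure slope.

The two series will be compared directly. Sample history spoils a comparison when a value from fresh ZIF-4(Zn) is combined with one obtained after high-pressure nitrogen runs, since that treatment leaves a material with a higher transition temperature and far less heat. Here, both series follow the same long exposure, with no storage between them, and no fresh-powder number enters the calculation. Isobaric and isothermal measurements agree on exposed material, so this is a sound check of the two modes.

For the temperature scans, the student will integrate each peak and fit transition temperature against pressure. For the sweeps, she will subtract the background from compressing the gas, integrate each peak and obtain dT/dp from the transition pressures at the three temperatures. She will match branches that cross the transition in the same direction, so that hysteresis is not mistaken for disagreement.

Both heats will be expressed per total specimen mass, since the inactive share is common to them and cancels in their ratio. The heats and slopes will be reported side by side with their uncertainties, without adjustment for exposure.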